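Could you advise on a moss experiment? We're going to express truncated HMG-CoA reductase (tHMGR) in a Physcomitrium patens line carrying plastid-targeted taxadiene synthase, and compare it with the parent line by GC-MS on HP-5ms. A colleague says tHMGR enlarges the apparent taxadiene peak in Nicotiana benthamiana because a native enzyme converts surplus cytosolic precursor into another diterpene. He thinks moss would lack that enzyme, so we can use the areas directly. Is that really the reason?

His explanation is only a possibility. What is known is that tHMGR raises a compound in N. benthamiana even without taxadiene synthase, and that its structure is unidentified. It nearly coelutes with taxadiene on HP-5ms and shares m/z 272, 257, 122 and 107, so a merged peak can show a gain that isn't there. Nothing in that tells you whether moss is safe, so test it directly.

1. Put tHMGR into wild-type moss by the same route you use for the synthase line. Comparing with the parent alone cannot distinguish extra taxadiene from something tHMGR raises independently.
2. Grow and extract this control alongside the parent and the line carrying both genes.
3. Scan m/z 30–300. Look for any neighbouring peak in the control, and for the leaf compound's additional ions at 218, 203, 175 and 147.
4. If the control shows no lookalike and the double line's peak matches taxadiene throughout, use the areas.
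5. Otherwise, begin by trying a different temperature program or column on mixed parent and control extracts, and compare yields once the peaks are separate.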